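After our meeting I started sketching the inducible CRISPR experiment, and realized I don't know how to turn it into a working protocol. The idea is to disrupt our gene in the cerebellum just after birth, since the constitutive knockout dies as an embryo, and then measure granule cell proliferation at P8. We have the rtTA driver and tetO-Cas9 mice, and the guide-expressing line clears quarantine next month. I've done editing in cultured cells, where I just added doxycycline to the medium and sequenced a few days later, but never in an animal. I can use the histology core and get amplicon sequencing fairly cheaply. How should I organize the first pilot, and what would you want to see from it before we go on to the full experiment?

Make the first pilot a test of how much editing you get, and how early. I would dose the pups directly, because milk alone may deliver too little doxycycline. During quarantine, cross rtTA to tetO-Cas9, confirm that the driver covers granule precursors at birth, validate the guide in cells and get dosing approved.

Use those pups to choose a regimen, since the best one for cerebellum is uncertain. Start with one intraperitoneal injection of 100 mg/kg at P0 (10 µL/g of 10 mg/mL in fresh, sterile saline, 30G or finer needle), with the dam on 625 mg/kg doxycycline chow from birth to collection. Compare this with chow alone and with vehicle, 25 and 50 mg/kg daily from P0 to P3, injected subcutaneously at 10 µL/g. Track weights and stain for Cas9 at P3, choosing the lowest well-tolerated dose that broadly labels the external granule layer.

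Then add the guide, collecting three or four pups per group at P4 and P8 across several litters. Include induced triple transgenics, uninduced triples from dams on ordinary chow for leak, and treated littermates without the guide. Give EdU at 25 to 50 mg/kg two hours before collection. Split each cerebellum between sagittal histology and amplicon sequencing, ideally of enriched precursors, since other cells dilute the editing.

Before scaling up, I would want roughly 70% frameshift alleles, clear protein loss by P4 or P5, little leak and normal control growth. Editing that falls by P8 may mean mutant cells are being outcompeted. Score EdU fractions blind in matched lobules, treating each pup as one replicate.

If protein loss comes late, start maternal doxycycline around E16 or E17, though this may edit additional lineages. If editing stays poor, try two guides or a floxed allele with Atoh1-CreER.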